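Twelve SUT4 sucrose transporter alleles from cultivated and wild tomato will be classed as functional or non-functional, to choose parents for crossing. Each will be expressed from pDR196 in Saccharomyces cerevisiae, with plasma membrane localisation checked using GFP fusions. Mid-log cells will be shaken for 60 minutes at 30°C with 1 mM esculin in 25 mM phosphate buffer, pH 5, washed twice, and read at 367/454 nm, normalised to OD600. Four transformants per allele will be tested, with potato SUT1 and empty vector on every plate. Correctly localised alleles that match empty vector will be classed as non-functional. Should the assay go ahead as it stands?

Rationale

The classification depends on a working SUT4 producing more fluorescence than empty vector. Several conditions favour that outcome. Buffer at pH 5 supplies the gradient for proton-coupled uptake, an hour allows accumulation, and four transformants with density normalisation should contain variation in expression and cell number. Potato SUT1 will reveal a failed plate.

Targeting is a reasonable concern because SUT4 proteins often reside at the tonoplast, where they would contribute little to uptake from the medium. The GFP check addresses this, since only alleles reaching the plasma membrane can be called non-functional. Yeast invertase is also irrelevant to the proposed readout, because esculin is a coumarin glucoside that it does not cleave.

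That chemical difference, however, raises the question of whether SUT4 recognises the probe. Esculin became a convenient substitute for sucrose through the permissive type I transporters, which include potato SUT1. Acceptance is not general across the family: the type II cereal transporters can carry sucrose well while excluding esculin. SUT4 belongs to a third branch, with its own glucoside preferences, and nothing stated shows that the tomato protein transports esculin at a useful rate. Its typically low sucrose affinity gives no reassurance about a 1 mM surrogate, although findings with SUT4 at this concentration vary from one laboratory to another. A fully functional, correctly localised allele could therefore match empty vector while the positive control shines. Even a mixture of bright and dark alleles could reflect differences in probe recognition, leading to the rejection of good parents.

The assay should not go ahead as the basis for classification. Failure to carry esculin is a substantial risk rather than a certainty, but the present controls clearly cannot distinguish it from loss of function. With only twelve alleles, the plan is to measure radiolabelled sucrose uptake directly in an invertase-deficient yeast strain, retaining the localisation check and existing controls. A SUT4 already known to transport sucrose should be included, and negative calls should be accepted only when that reference gives uptake clearly above empty vector.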